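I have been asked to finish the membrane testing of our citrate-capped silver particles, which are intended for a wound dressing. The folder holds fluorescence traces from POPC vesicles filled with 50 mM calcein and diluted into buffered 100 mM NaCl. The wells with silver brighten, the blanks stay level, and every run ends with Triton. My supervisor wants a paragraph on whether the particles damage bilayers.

What can I claim from this? Every well containing silver also contains salt. The blanks show that salt alone is harmless, but cannot tell me whether silver needs it. That matters because citrate-stabilised gold can make such vesicles leak in saline, yet bind and bend them with negligible leakage in low salt. I cannot assume silver behaves likewise, so I need to test it.

My priority is a repeat in sucrose. I will exchange one vesicle batch into buffered sucrose by size exclusion, then prepare sucrose and NaCl media with the same dilute buffer and pH, both matched to the measured internal osmolarity. Each gets a blank and a silver sample at the same particle-to-lipid ratio. Percentage release is 100 × (F − Fblank)/(FTriton − Fblank), using that medium's blank.

In case sucrose is protective, I will also omit both osmolytes, with a blank for osmotic leakage. Quenching, binding and aggregation need separate checks.

If only saline gives release, I will write "salt-dependent leakage". If both media do, added salt is unnecessary. Until then, my paragraph covers saline only.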